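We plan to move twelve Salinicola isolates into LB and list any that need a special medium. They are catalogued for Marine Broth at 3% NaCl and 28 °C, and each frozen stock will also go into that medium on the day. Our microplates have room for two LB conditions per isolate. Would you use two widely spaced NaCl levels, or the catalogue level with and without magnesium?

Dead stocks are the usual fear, but your Marine Broth cultures will expose those. I would look harder at the 3%, a figure obtained in one mixture and about to be used in another. What an organism needs of one ingredient can depend on everything around it. When the requirement moves and the dose stays put, the resulting failure is easily blamed on whatever else the new recipe lacks.

Your magnesium design holds NaCl at a level that nobody has established for LB. An isolate that merely wants more salt there could stay clear in both wells, and your special-medium list would come out too long.

In the related genus Halomonas, the salt requirement does change with the base medium, for unknown reasons, and is often higher in LB. Expect about three quarters of its low-salt strains that fail at matched NaCl to grow at 8% with no supplement. For Salinicola this is only a suspicion, and magnesium might work too, but the evidence favours varying salt first.

Make LB with 10 g tryptone, 5 g yeast extract and 80 g total NaCl per litre, and a second batch with 20 g total NaCl. Allow 14 days from frozen stock at 28 °C, and confirm growth by subculture in the same medium. Try the catalogue 3% on anything that fails both, and leave isolates that fail all three in Marine Broth. Write down a magnesium requirement only if adding magnesium restores growth.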